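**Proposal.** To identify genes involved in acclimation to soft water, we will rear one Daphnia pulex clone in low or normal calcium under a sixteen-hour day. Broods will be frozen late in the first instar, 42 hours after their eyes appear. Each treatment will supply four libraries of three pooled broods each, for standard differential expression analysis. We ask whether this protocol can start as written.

**Review.** Samples are being combined on the assumption that equal age makes them interchangeable, at a point when development is moving quickly. Small differences in pace then produce large differences in expression. Mixing averages those states together, leaving any bias between groups in place while removing the means to sort it out.

Here each pool could hold a different share of broods already preparing to molt. If more laggards enter the low-calcium pools, genes that climb before molting will read low, and you might report that soft water shuts down cuticle production.

Please revise before starting. Timed broods in one instar can form molt sub-stages that dominate expression and fall unequally between treatments. The evidence comes from a single clone, so define the sub-stages from your own data.

Give every brood its own tube and library, with similar sibling numbers, and rear spares. Display the premolt markers kkv and nvd1 on a principal component plot of roughly 500 highly variable genes. Tabulate calcium level against sub-stage, compare only where both levels are replicated, and report exclusions. For the variation that remains, score phase as the first principal component of the markers' variance-stabilized counts, check that scores overlap between treatments, and run a likelihood-ratio test of `~ phase + treatment` against `~ phase`.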